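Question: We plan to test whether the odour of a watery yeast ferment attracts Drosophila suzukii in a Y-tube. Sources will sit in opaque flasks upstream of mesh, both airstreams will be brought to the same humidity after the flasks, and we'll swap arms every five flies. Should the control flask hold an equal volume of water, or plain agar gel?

Best answer: Side bias is the usual worry, but swapping arms covers that.

You are comparing a whole preparation with its absence, which can credit one property with the effects of others. In luminescence assays, for instance, a buffer blank misses the signal that delivery particles give even without the tag being measured. Likewise, on leaves, flies favour even foodless agar over water, so a bait can win just by being a moist, visible, lasting object.

That requires the flies to encounter the object. Yours can't see it, touch it or follow its moisture. Only odour distinguishes the arms, and odour is what you want to test.

Use water, the ferment's own solvent, at equal volume and airflow, and compare the flies' choices with an even split.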